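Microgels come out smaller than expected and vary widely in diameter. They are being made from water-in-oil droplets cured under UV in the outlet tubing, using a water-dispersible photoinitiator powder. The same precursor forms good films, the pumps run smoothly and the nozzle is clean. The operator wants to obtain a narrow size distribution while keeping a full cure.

The telling detail is "water-dispersible," because such powders can be 95% surfactant. A loading of just 0.1 wt% can reduce interfacial tension enough to shift dripping toward jetting. Films never have to pinch off into drops, so they give no warning.

Reduce the powder first. Test successive tenfold dilutions by photorheology and adopt the weakest that gels dependably. Lacking a rheometer, try 0.001 wt% whole powder, made by including 10 mg of a 0.1 wt% stock in each gram of precursor.

Protect the cure with concentrated monomer, around 25 wt% for N-acryloyl glycine, and roughly 20 minutes of illumination. Exposure is lit tubing volume divided by total flow, and it should be at least ten times the film gel time.

The surfactant explanation is inferred, so confirm the fix at unchanged flows. About 100 particles measured in oil should have a coefficient of variation under 10%. If jetting persists, slow the flow. If turbidity, debris or FTIR indicates undercuring, extend the exposure. Add initiator only when that is impractical or insufficient.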